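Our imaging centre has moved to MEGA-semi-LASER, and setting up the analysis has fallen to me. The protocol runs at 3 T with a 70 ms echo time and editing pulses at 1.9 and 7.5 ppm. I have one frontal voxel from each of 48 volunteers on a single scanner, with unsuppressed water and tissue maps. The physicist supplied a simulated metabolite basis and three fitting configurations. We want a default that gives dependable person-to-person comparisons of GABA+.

These spectra arise by subtracting scans with and without editing at 1.9 ppm. That pulse also catches macromolecules, which end up providing roughly half the peak at 3.0 ppm. Changing the localisation does not remove them. Edited spectra can also carry a poorly understood feature at 3.2 ppm.

My basis describes neither, so each configuration must leave them in the residual, bend its baseline into them, or widen GABA over them. Widening can give the neatest residual while following real differences between people less well. Ranking by residual could thus hand me the worst default.

I will work in this order.

1. I will superimpose the averaged data, each component, the baseline and the residual for all three configurations. I want GABA to stay clear of 3.2 ppm and the baseline to stay down at 3.0 ppm. Leftover peaks are an acceptable price.
2. I will give the macromolecules their own Gaussian, centred at 3.0 ppm with a 14 Hz full width at half maximum and two-proton scaling. After refitting with a stiff baseline, I will add its amplitude to GABA's. Then I will inspect the curves again, in case the new component has crept over the neighbouring feature.
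3. I will calculate the rank correlation between each configuration's water-referenced GABA+ and grey matter fraction, leaving out bivariate outliers. Tissue correction stays off, because it would alter the very relationship I am testing. With one scanner, I need no site scaling.
4. I will bootstrap volunteers to get intervals for the differences between correlations, and count a clear shortfall against a configuration.

With 48 people, each correlation will be uncertain by nearly ±0.3, so the first step carries the decision. Broadening is an explanation inferred from fit shapes, and I do not know how prominent the 3.2 ppm feature is with our sequence. My own averages will show me.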